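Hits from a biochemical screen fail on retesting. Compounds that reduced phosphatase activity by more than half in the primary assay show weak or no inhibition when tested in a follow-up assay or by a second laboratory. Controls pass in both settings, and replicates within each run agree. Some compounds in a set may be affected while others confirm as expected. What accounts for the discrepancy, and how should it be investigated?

Most likely, the failing compounds are false positives that depend on the primary assay's conditions or the sample used. Controls and replicates cannot reveal these, because the effects are reproducible and compound-specific. In rough order of likelihood, consider the following:

- Aggregates can sequester the enzyme. Add 0.01% Triton X-100 and see whether inhibition disappears.
- Compounds can interfere with detection, especially by quenching fluorescence. Add them to product alone, and switch readout if the signal falls.
- Redox cyclers generate peroxide with DTT and inactivate cysteine-dependent phosphatases. Catalase should rescue activity.
- Samples can differ through metal contamination, degradation or precipitation. Check by LC-MS, retest repurified material, and try EDTA if the enzyme tolerates it.
- Real inhibitors can be masked by higher substrate, more enzyme or BSA, a different pH, or shorter preincubation. Match these and keep substrate near Km. With bacterial acid phosphatases, a compound may inhibit at pH 8 yet look weak or even stimulate at the acidic optimum, so test at both, each against its own vehicle control, before rejecting it.

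Start by running the original stock and fresh powder in both assays, using several failed hits and two confirmed ones in full dose-response. If inhibition follows the sample, investigate its purity. If it follows the assay, change one condition at a time, beginning with detergent, or with pH if that differs. If neither reproduces it, check the original plates for position effects and tracking errors.

Advance compounds that inhibit as clean material in two different readouts, and settle doubtful cases with a direct binding measurement such as SPR.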